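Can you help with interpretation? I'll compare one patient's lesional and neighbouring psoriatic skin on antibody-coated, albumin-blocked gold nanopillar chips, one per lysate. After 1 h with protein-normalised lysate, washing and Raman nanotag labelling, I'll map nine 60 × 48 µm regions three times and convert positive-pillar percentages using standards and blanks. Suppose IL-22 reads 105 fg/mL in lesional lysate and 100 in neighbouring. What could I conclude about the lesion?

The difference is 5 fg/mL, or 5%, so it matters how closely two chips would agree if you gave them the same lysate. Small differences in pillar fabrication, active antibody coverage, washing and nanotag binding all change the positive fraction. As a rough expectation, separately prepared immunoassay surfaces often differ by 10% or more. Your chips would need to agree to within about 1 to 2% for this gap to stand out, and nothing in the design establishes that.

Because each lysate has its own chip, any chip difference is inseparable from the tissue difference. Nine regions mapped three times improve your estimate for that particular chip, but all 27 maps share its coating and handling. Treating them as independent replicates could produce a small p-value for what is only a difference between chips. Standards and blanks set the overall scale, but cannot correct the individual sensitivity of a sample chip. Error in the protein normalisation could also contribute several percent by itself.

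The variation can work in either direction, so it could have created this gap or hidden a modest real one. It would be much less likely to conceal a severalfold increase. Neighbouring skin from someone with psoriasis is also not a healthy baseline, so similar readings would not mean that IL-22 is normal.

To resolve smaller differences, run each lysate on several independently coated chips, randomised within a batch, and use the chip as the technical replicate. One lysate split across chips will show you the noise directly. Any claim about psoriasis generally would also need paired samples from more patients.

From 105 versus 100 fg/mL, you could conclude only that IL-22 reads similarly in these two samples. The result does not show that it is raised in the lesion.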